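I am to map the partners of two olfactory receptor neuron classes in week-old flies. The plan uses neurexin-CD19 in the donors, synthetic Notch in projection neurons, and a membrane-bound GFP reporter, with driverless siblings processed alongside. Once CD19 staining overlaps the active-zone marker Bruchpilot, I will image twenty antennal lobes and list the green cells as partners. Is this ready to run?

The obvious worry is reporter activity without ligand, but the driverless siblings will reveal that.

What bothers me is that the only test of the ligand is a picture, while my conclusion concerns what it does. Something can look right and still fail a more demanding requirement. Algae stored in darkness can keep a healthy fluorescence ratio with no measurable photosynthetic electron transport, and one has to measure the transport to find out.

My healthy ratio would be the Bruchpilot overlap. It shows where ligand is concentrated, but I need it to be ineffective everywhere else. If it isn't, my partner list will be too long, and siblings lacking ligand won't warn me.

So the plan isn't ready. Neurexin fusions can look convincingly presynaptic and still label projection neurons of other glomeruli, probably through ligand on axon shafts. Labs don't all agree, so I need my own test. I'll add synaptobrevin and syndecan fusions, the best-supported starting points, and express each ligand in one donor class, with receptor across many glomeruli. Then I'll count green uniglomerular neurons whose dendrites lie outside the donor glomerulus, leaving multiglomerular cells in a separate tally. I'll map only with a ligand that finds the expected partners and keeps that count at driverless background.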